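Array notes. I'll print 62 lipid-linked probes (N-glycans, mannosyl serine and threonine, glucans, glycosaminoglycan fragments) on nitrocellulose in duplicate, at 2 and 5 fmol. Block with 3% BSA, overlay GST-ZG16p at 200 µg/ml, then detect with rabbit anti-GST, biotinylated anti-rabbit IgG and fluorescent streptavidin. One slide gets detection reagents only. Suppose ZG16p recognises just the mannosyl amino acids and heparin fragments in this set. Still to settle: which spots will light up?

If I got a misleading pattern despite a clean detection-only slide, I'd look first at the fusion protein, since that slide never sees GST. Could the tag bind spots itself? At 200 µg/ml I have roughly 5 µM fusion, which is generous, but GST has little tendency to bind glycans and isn't strongly basic. It would have to stick selectively through the washes to mislead me, which seems unlikely. A GST-only overlay would confirm that.

That slide also can't reveal false negatives. A single mannose binds weakly and might wash free or sit too near the surface. However, lipid-linked probes cluster, GST dimerises the lectin, and the antibody layers amplify the signal. This format suits weak lectin interactions, so I don't expect wholesale loss at these loadings.

I therefore expect the mannosyl serine, mannosyl threonine and heparin fragment spots to light up in both duplicates, generally more strongly at 5 than at 2 fmol. Longer heparin fragments will probably be brighter than very short ones. The N-glycans, despite their mannose, should stay near background, as should the glucans and other glycosaminoglycans. The detection-only slide should be essentially blank.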